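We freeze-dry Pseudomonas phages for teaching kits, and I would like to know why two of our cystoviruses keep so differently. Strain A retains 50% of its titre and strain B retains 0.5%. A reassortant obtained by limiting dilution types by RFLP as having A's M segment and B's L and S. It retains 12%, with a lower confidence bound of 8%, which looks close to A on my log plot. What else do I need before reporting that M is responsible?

First, take the result off the log scale. The share of A-like phage that would give this survival in an otherwise B-like stock is (observed − low)/(high − low). Your lower bound gives (8 − 0.5)/(50 − 0.5), or about 15%. Limiting dilution can put several particles in one well, and a digest can overlook a population that large.

Next, sequence L, M and S from the lysate you dried and from your own A and B stocks. Look in the raw data for both alleles at successive sites where the parents differ, and list any changes found in neither parent. Sanger traces generally need a minority of 15–25%, so clean traces would not settle your case. Run known A and B mixtures to find your limit for each segment.

Most importantly, replate the lysate, purify several plaques, and genotype and dry each separately. Include a reassortant from another cross and the reverse combination, because sister plaques inherit the same mutations.

If survival consistently follows M, report it. Meanwhile, say that M is implicated, with mixture and mutation still possible.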